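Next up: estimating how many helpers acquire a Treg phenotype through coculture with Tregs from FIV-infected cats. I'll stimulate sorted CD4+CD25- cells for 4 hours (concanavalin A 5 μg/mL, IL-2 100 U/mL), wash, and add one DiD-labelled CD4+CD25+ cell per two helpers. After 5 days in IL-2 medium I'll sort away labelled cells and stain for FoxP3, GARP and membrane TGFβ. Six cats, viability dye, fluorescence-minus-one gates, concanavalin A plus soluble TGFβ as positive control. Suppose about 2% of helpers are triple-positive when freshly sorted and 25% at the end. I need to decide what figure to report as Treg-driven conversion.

A helper here receives four hours of mitogen, retains some bound lectin after washing, and spends five days in IL-2 beside Tregs. Activation alone can raise FoxP3, but that response tends to be modest and transient, and surface GARP with TGFβ is much more restricted to regulatory cells. IL-2 supports that programme but is a poor inducer without TGFβ signalling. To explain the result, a brief stimulus would have to leave a quarter of helpers expressing all three markers five days later. A few percent is a more plausible rough background.

The starting 2% could also expand, but would need about four more doublings than their neighbours, which are themselves activated and supplied with IL-2. Similarly, labelled Tregs would need several divisions to fall into a stringent DiD-negative gate, and these cells generally proliferate poorly. Neither route is likely to supply most of the increase.

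The figure to report is a rise of about 23 percentage points, from 2% to 25% of viable recovered helpers, most likely predominantly Treg-driven. State that the baseline is freshly sorted cells; a parallel five-day helper-only well would measure the probably small deduction needed for a strictly Treg-dependent figure. The result describes phenotype, with suppressive function a separate question.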